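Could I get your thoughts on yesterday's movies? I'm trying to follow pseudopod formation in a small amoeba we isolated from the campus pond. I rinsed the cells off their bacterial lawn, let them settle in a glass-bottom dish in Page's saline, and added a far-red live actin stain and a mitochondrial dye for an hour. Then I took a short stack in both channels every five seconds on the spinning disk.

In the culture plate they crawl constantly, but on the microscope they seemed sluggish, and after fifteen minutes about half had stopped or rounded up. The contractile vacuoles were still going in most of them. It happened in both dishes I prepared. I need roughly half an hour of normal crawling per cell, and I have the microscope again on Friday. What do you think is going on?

My best bet is phototoxicity, especially from the mitochondrial dye, since two stacks every five seconds is a lot of light. The actin stain comes next, because probes like SiR-actin stabilise filaments. An hour without food or a warm stage could also contribute. The working vacuoles suggest the cells are stressed but alive.

For Friday, I'd do this:

1. Prepare unstained, actin-only, mitochondrial-only and double-stained dishes, and check crawling in dim transmitted light before using lasers. Slowing at this point in just the stained dishes implicates the dye.
2. Run your old settings on the double-stained dish for fifteen minutes, then move to a distant field. If those cells crawl normally, light is the problem.
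3. If it's light, drop the mitochondrial channel and take one plane every five seconds, with 50 to 100 ms exposures, 2 × 2 binning and minimal power.
4. If it's a dye, use five to ten times less for 15 to 30 minutes, keeping DMSO at or below 0.1%.
5. If unstained cells slow too, add back a few bacteria and match the stage to their culture temperature. Check that nobody has left the heater at 37 °C.

Phase or DIC every two seconds shows pseudopods well, so record half an hour of unstained cells first. That gives you usable data and a baseline speed.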